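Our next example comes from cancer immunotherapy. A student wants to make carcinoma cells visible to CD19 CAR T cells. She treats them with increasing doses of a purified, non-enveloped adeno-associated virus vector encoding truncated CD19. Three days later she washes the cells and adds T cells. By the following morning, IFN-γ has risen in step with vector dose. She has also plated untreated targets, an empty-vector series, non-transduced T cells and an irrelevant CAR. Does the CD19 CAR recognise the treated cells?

Whenever a virus and a CAR share a well, ask where the antigen is. If the CAR binds a viral envelope protein, free particles can carry that protein and activate the T cells themselves. More virus could then give more cytokine without any recognition of a target cell. You would need to test virions alone and support cell recognition with another readout.

Now look at her vector. It has no envelope. Its surface is a protein capsid, and it carries CD19 only as a gene. The protein appears when a carcinoma cell expresses that gene and sends the product to its membrane. There is nothing on these particles for the CAR to bind, so she can analyse the experiment in the ordinary way.

First, she checks that her ELISA readings fall within the standard curve and that replicate wells agree. Any samples above the range should be diluted and measured again.

Second, she looks at the untreated targets. A baseline reading tells her that the CAR does not already react to this carcinoma line.

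Third, she examines the empty-vector series. If that stays flat, exposure to the vector is not enough to make the cells stimulatory.

Fourth, she checks the non-transduced T cells and the irrelevant CAR at each dose. If both stay low, the response depends on the CD19 receptor.

Finally, she plots IFN-γ against vector dose and repeats the experiment with other donors, since T cell preparations vary. She should expect the curve to level off eventually as antigen stops being limiting.

With those controls clean, her answer is yes. The rising cytokine shows recognition of cells that now express CD19, and she can report it that way. She has no reason to spend vector on wells without targets, because the cells are the only source of the antigen.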